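Anyone cloning a plasmid expects a standard host to copy it faithfully. Yet a plasmid encoding a complete defence system against phage can come back disabled, possibly because cells with working copies suffer and those with damaged copies prosper. Living stocks cannot be trusted to preserve something that hampers their reproduction.

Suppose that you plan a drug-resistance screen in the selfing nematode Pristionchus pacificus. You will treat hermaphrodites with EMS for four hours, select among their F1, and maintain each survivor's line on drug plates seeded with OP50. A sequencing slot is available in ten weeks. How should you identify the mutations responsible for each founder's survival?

Those weeks entrust a genotype to a breeding population, which tends to shed its costly parts. The line is the cloning host, and an allele with dead or sterile homozygotes is the burdensome plasmid. Changing hosts can protect a plasmid, but here you must sample early.

In C. elegans, a selected F1 can carry two recessive loss-of-function mutations that act together as heterozygotes. Selection can fix one that suffices when homozygous, while its essential partner is probably purged, so late sequencing finds too few genes. Evidence is sparse, and in Pristionchus this is a suspicion to test as follows.

1. Freeze each founder's first descendants and save their DNA.
2. Sequence this unbackcrossed stock and the parent, even if the current line breeds true and one gene rescues it.
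3. Keep heterozygous calls, without demanding allele fractions near 0.5.
4. Recreate the leading allele. If its heterozygotes fail selection, score many double and single heterozygotes at the original dose. Survival of only the doubles would support a partnership.
5. Maintain lethal or sterile partners over a balancer if available, or by genotyping each generation.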